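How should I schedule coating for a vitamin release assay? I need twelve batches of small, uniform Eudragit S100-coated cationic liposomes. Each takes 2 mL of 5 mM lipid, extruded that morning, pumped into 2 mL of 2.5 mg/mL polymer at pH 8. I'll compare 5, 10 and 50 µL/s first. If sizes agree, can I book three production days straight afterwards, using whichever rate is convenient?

Best answer: People will warn you about liposomes ageing between days, but extruding each morning deals with that. What I notice is that some of your particles will have changed sign while others are still in the syringe. Once the two kinds meet they can clump, and surplus coating material alone doesn't stop them.

Even your quickest feed gives negative, coated vesicles 40 seconds of contact with positive newcomers, which probably stick to them. Your pilot could look reassuring and commit you to twelve batches whose release curves describe aggregates.

Leave a day before production to test much faster addition, since slow rates that match may just be equally bad. Run replicates at 10 µL/s, at 250 µL/s (eight seconds for your volume) and as one brisk injection. The liposomes go into the excess polymer, with 1000 rpm stirring for 30 minutes on ice. Pick the reproducible condition with the smallest rise in size and polydispersity over uncoated stock. Keep a second day free in case aggregation persists, and use it to try S100 both below and above 2.5 mg/mL. Don't go as low as 0.25 mg/mL, where visible clumps can form, and don't assume the highest concentration will win.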